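Dear student,

An inactive enzyme control is meant to show what happens when catalysis alone is missing. Yet mutating the phosphorylated aspartate of one yeast lipid pump also makes the protein scarce, possibly by loosening its subunits. Missing activity then has two explanations.

A domain swap intended to stop cleavage of the fly receptor Robo3 removes binding to a partner that raises its surface levels. Poor signalling could wrongly implicate cleavage. Neither mutant is as selective as its label, which brings me to your proposal.

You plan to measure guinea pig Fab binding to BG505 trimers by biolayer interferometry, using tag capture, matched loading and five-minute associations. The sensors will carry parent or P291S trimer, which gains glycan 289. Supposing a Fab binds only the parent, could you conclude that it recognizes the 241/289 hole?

You too would be inferring a cause from a mutant's intended purpose, although shared structure lets damage spread. Your equivalent of lost yield or partner binding is the neighbouring C3/V4 epitope. P291S blocks its antibodies in neutralization assays, and I suspect it would on sensors, giving you a mislabelled Fab.

You could conclude only that binding is P291S-sensitive. Add separate 241 and 465 knock-in trimers, plus mutants at 339, 392 and 357–360, with a known hole antibody as reference. Sensitivity to 241 with C3/V4 changes tolerated would favour the hole, while loss at 357–360 with 241 tolerated would indicate only the C3 region, favouring C3/V4 if glycans 339/392 are also needed. Since 241 can also obstruct fusion-peptide antibodies, image the Fab–trimer complex before naming its site.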